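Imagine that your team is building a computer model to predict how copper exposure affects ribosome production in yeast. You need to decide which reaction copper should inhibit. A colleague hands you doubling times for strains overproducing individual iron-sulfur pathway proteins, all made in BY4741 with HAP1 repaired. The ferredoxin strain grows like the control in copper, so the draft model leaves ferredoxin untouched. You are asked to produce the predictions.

Before you run anything, look at that decision about ferredoxin, because every prediction inherits it. You have treated a failure to improve growth as evidence of no damage. But repairing HAP1, a regulator of respiratory genes, suppresses the copper protection that ferredoxin gives in the unrepaired strain. The fitter cell may simply have enough already. That explanation is unproven, and the evidence extends to just this protein and metal, so ask for a check.

Have your colleague grow four strains: repaired and unrepaired, each with ferredoxin or empty vector. Use copper that slows the controls clearly, include untreated cultures, and repeat three times independently. Within each background, subtract the vector's ln(2)/doubling time from the ferredoxin strain's. A gain confined to the unrepaired host keeps ferredoxin in contention. Don't delete SOD2 to enlarge that gain, because you can flip its sign.

For evidence within the repaired host, try a weakened ferredoxin allele at barely inhibitory copper. Then measure iron-55 loss from ferredoxin and see whether overexpression restores ribosomal subunit export. Now you have grounds for placing the inhibition term.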